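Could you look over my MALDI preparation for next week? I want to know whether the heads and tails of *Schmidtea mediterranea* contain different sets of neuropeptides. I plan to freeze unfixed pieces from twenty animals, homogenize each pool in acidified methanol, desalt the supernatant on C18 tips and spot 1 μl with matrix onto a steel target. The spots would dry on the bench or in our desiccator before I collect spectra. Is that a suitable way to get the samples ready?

Each of your spectra will come from peptides that crystallize with matrix as a droplet of extract evaporates. Their anatomical origin is recorded by which pool went on which spot, and position within the spot says nothing about position in the worm.

Drying needs special care when planarians are imaged as rinsed, unfixed sections. Those crack under nitrogen or in a desiccator, and supercritical CO₂ drying minimizes the cracking, at least to the eye. You are homogenizing the tissue, so there will be no section to crack and no morphology to preserve.

Prepare the head and tail pools in parallel, from similar amounts of tissue. Desalt them identically, and place several spots of each on the target, along with a matrix blank and nearby peptide calibrants. Let the spots dry completely, then sum shots from across each one, because the crystals form unevenly. Repeat with independent pools before concluding that a peak distinguishes heads from tails.

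Go ahead with ordinary drying on the bench or in the desiccator, as you planned.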